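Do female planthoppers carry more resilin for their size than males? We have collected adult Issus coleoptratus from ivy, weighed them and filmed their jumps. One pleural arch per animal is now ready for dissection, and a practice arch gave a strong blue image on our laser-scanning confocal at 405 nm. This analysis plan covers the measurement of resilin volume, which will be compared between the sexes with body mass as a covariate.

The primary measurement will be the volume stained by Acridine Orange. Chitinous cuticle contributes to the blue image at 405 nm, so a sex with thicker cuticle could wrongly appear richer in resilin if we relied on autofluorescence.

Once freed of muscle, each arch will be documented under wide-field ultraviolet. It will then spend a night in 0.01 mg/ml dye in PBS plus 1% Triton X-100, followed by ethanol dehydration and methyl salicylate clearing. A spare arch will establish that staining withstands these solvents.

The resilin channel will use 488 nm excitation and a 520–580 nm window, with its offset set on unstained material. The cuticle channel will use 405 nm and a 410–465 nm window.

An analyst unaware of sex will outline the stained region and label the remaining blue material as cuticle. Counts will be multiplied by voxel volume, after scaling air-objective z-steps by about 1.54. As the dye lacks chemical specificity, we will require agreement with the ultraviolet image. The comparison will be repeated with stricter and looser thresholds.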